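Glance at a culture infected with a fluorescent reporter virus, and you might call the dark patches uninfected. Some are actually the most advanced infections. The cells have fused and lost their fluorescence as they die, and a nuclear stain shows them still attached to the dish.

Now take microglia, the brain's immune cells, usually selected by a surface marker called CD11b. When they develop without the actin regulator Arp2/3, a subset loses much of that marker. Nobody has established why, but routine selection risks discarding the most altered cells.

We can't claim one mechanism for these. What they share is that being badly affected makes a cell harder to recognise.

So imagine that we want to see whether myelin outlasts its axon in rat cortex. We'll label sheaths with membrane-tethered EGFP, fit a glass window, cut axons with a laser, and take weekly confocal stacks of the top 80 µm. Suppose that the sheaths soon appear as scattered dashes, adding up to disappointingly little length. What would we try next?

The spaces between those dashes are our dark patches, and our detection threshold acts like the CD11b cutoff. If the most altered membrane falls below it, we'll conclude that rat myelin disintegrates quickly when much may remain. More animals would only repeat the error.

We have no nuclei to count along a sheath, so we need a particular fact from mice. There, axon loss can leave bright pieces joined by thin, dim membrane, which two-photon imaging picks up and confocal can miss. Subtracting the apparent gaps probably overstates the loss.

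To test that in rats, image degenerating and intact sheaths in both modes on the same day. If we're right, confocal should fall short only on the degenerating ones. Then repeat the series with two-photon excitation at 920 nm, set so that faint bridges clear the background, and measure pieces and bridges together as one sheath.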